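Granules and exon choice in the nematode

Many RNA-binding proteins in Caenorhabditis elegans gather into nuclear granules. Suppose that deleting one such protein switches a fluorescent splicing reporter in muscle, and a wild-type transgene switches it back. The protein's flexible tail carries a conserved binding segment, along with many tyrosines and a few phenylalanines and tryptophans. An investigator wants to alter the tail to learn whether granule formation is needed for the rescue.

Alter one aromatic type at a time. Begin by converting the abundant tyrosines outside the binding segment to serine, extending the change only if granules remain. Test the rarer types separately, always at matched expression.

Removing every aromatic can destroy unrelated functions and make granules seem essential. TDP43, for example, needs two tryptophans outside its conserved helix for efficient splicing, though not for condensation. Substituting serine for its phenylalanines alone prevents condensation with little splicing loss. Which type is expendable varies, so look for a worm variant that stays diffuse yet rescues.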